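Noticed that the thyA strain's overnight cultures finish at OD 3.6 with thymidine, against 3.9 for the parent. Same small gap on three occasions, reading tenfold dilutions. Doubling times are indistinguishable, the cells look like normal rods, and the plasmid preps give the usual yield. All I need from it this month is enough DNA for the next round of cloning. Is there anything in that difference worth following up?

No, I wouldn't follow it up. The gap may well be real, but 8% in final OD is unremarkable for an auxotroph and could reflect slightly different cell size or thymidine running low at the end. With normal doubling times, morphology and plasmid yields, nothing suggests a problem for your cloning.

Keep the thymidine at its current level, start cultures from fresh colonies, and harvest at your usual time. Go ahead and make your DNA.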